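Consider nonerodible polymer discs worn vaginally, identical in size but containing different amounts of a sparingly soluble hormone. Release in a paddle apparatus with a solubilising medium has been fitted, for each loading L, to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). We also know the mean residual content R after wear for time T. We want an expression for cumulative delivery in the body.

Released hormone enters a tiny fluid volume and leaves at rate kC, where k is clearance and C is concentration. Since C cannot exceed solubility S, sustained delivery cannot exceed roughly kS, whatever the loading. Paddle release keeps rising with L, so the required slowing must rise too.

Therefore solve P(T/(1 + γ)) = L − R separately for each loading. Delivery is then approximately P(t/(1 + γ)).

Saturation remains an inference. Overlapping curves in plain buffer warn of it, and matching values of L − R at two loadings support the ceiling.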